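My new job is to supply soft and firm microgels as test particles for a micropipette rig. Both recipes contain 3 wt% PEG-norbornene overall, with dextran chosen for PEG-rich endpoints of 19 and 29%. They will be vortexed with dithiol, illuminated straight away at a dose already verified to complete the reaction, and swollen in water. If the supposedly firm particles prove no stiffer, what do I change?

Most people would suspect undercuring, but the dose is known to be sufficient. I'm more struck that the design relies on a resting state which the procedure never waits for. Anything made permanent just after a disturbance can retain the disturbed composition.

In these tubes, vortexing probably evens out the phases in part before the light fixes them. With 3% PEG in each, the intended contrast in polymer content would largely vanish, and I could wrongly decide that concentration is useless for tuning stiffness. The high-endpoint batch might even be softer, because in this system stiffness tends to fall as the ratio of dextran-rich to PEG-rich volume grows.

The thing to change is overall PEG, P. After immediate curing, pellet polymer content follows it roughly linearly, rather than following the endpoint. I'll try 2.2, 3.5 and 5.3%, all comfortably two-phase with the dextran-rich phase in excess, and keep the delay brief and fixed. I'll also vary dextran at one P to separate out the volume ratio. That is VR = [(Pt − P)/(P − Pb)] × (1.0/1.1), where Pt and Pb are the PEG concentrations in the PEG-rich and dextran-rich phases. Then I'll regress stiffness on P and VR, and test the fit on a recipe left out of it. Since single particles scatter widely, I'll confirm the ranking by rheology of annealed scaffolds before choosing my pair.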